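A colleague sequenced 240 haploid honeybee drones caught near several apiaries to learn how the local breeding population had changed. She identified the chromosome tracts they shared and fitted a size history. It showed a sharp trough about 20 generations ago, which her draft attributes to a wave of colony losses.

Most people would first raise the minimum tract length, but that degrades older estimates and retains brothers' long tracts. Even correctly called tracts from ancestors under 1.5 generations back can deepen this IBDNe trough. She should simulate a smooth bee history and compare fits with and without them. Because real tract ages are unknown, she can only approximate removal, pruning pairs by shared length over map length at several thresholds reaching below a quarter. This unvalidated proxy can inflate recent estimates, and labs report mixed results, so she should check it in those simulations. Blaming colony losses requires independent evidence.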